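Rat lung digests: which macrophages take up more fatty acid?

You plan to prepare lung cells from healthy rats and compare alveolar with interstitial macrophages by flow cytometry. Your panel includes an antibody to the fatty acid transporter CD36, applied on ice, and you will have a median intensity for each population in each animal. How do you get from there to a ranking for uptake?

Test the marker first, because surface CD36 ranks macrophages backwards for uptake in naive mouse peritoneum. There, MHCII+CD206+ cells stain less than F4/80-high residents but take up more of the fluorescent fatty acid BODIPY C16.

Divide the cells from a few rats. Stain one portion cold for CD36, and give another BODIPY C16 for 20 minutes at 37 °C. Subtract each population's no-dye background, then compare rankings within each rat. If they match, use CD36 as a rough guide for these lung populations under these conditions. If they conflict, report the measured uptake.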